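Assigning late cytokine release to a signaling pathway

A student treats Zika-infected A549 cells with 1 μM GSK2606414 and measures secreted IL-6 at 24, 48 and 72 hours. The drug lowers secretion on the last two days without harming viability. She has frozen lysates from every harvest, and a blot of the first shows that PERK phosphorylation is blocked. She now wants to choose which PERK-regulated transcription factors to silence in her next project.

Before choosing targets, she must establish which sensor is responsible. In this system, GSK2606414 also partially lowers IRE1α phosphorylation at 48 and 72 hours, which a 24-hour blot misses. She should probe PERK, phospho-IRE1α and total IRE1α at every harvest, comparing phosphorylated-to-total ratios between drug and vehicle. ATF4 and spliced XBP1 cannot substitute, because they fade while the sensors remain phosphorylated. If both sensors are affected, a lower dose is unlikely to separate them. She should then reproduce the IL-6 effect by depleting PERK before pursuing its targets.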